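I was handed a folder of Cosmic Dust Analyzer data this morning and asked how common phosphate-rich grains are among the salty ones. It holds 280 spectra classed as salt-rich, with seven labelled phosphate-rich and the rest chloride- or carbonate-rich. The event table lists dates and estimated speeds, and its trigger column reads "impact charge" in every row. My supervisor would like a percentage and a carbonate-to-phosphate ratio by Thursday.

A spectrum whose recording is started by an arriving ion lacks that ion and everything lighter. In salty ice the casualty is usually Na⁺, which helps define the class. Grains rich in chloride or carbonate can get by on their cluster peaks, whereas phosphate-rich ones seem to go unrecognized. If my folder mixed the two trigger modes, I would check whether phosphate was confined to impact-triggered events and, if so, make my comparisons there. Otherwise I could be low by a factor approaching three.

But every row here says impact charge. These recordings were already running when sodium arrived, so each subtype had its low-mass lines available when it was classified. No ion-triggered spectra are swelling my denominator. I have nothing to exclude, and applying a correction factor would simply inflate the answer.

I will do the ordinary division, 7/280 = 2.5%, and give an exact binomial interval because seven is a small count. For the ratio, I will divide the folder's full carbonate count by seven and note its wide counting uncertainty.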